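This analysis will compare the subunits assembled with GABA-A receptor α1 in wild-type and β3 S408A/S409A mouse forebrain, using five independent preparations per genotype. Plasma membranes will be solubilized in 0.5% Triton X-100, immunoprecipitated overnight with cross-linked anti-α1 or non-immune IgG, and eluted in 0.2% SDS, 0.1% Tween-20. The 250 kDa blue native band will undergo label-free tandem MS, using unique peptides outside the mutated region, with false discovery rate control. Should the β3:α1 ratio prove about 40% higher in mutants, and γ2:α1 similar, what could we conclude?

Immunoprecipitation captures receptors through α1, and mild detergent keeps the partner subunits attached. The blue native band at about 250 kDa then selects assembled pentamers, which typically contain two α subunits, two β subunits and one γ2. Dividing each subunit's signal by the α1 signal from the same band measures how much of that partner accompanies a given amount of α1. Peptides differ in their MS response, so these ratios are not absolute stoichiometries, but the same peptides can be compared between genotypes. Excluding the mutated region keeps that comparison fair.

Could the mutation change antibody recovery and so mimic a change in composition? The antibody recognizes α1, whose sequence is unchanged, whereas the substitutions lie in the intracellular loop of β3. Any difference in overall yield would scale α1 and its partners together and cancel in the ratio. To create a 40% rise, the substitutions would have to make the antibody substantially favor β3-containing receptors over other α1 receptors, and there is little reason to expect that from two residues on another subunit, particularly with overnight capture. Recovery is therefore not a credible explanation.

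If the increase is consistent across the five preparations, passes the statistical threshold and stands well above the non-immune IgG background, we will conclude that α1-containing receptors in mutant forebrain plasma membranes include about 40% more β3 per α1, with no detectable change in γ2 incorporation. Since a pentamer normally has two β positions, the simplest interpretation is that β3 occupies more of them at the expense of β2 or β1, which their unique peptides in the same dataset can show. The ratio does not measure total receptor number or distinguish preferential assembly from longer residence at the membrane. The finding will be that S408A/S409A shifts the α1 receptor population toward β3-containing subtypes.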